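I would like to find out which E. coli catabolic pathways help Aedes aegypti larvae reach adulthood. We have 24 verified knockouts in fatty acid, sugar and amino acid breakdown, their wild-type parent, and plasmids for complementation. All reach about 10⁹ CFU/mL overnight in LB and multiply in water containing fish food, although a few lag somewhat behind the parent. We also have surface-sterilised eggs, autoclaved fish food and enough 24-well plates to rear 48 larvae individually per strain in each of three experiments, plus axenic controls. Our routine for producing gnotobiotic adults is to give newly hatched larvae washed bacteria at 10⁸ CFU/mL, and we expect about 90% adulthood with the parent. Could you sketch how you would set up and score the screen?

Your routine was designed to produce adults reliably, which favours giving larvae more bacteria than they need. A screen requires development to depend on what those bacteria do, so the question is whether that still holds at 10⁸ CFU/mL.

At that density, larvae receive a large mass of cells built from LB. Mosquito larvae digest bacteria and obtain vitamins from them, so a mutant unable to use part of the fish food could still deliver much of what they need. It would also need little further growth to maintain an ample population. Catabolism should matter most when bacteria must build themselves from the diet, and the routine largely skips that stage. The risk is that nearly every strain gives 90% adulthood and useful pathways look dispensable.

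Would a small inoculum merely pick out sick strains? Similar overnight yields argue against gross defects, and every strain multiplies on fish food, so outright failure to establish is unlikely. The few that lag may support larvae poorly, but converting food into bacteria is one way a pathway could help. Could more larvae rescue the usual design instead? With 144 per strain you can already see large effects, and replication cannot recover a difference that the dose has erased.

I would therefore inoculate washed cells at about 10⁴ CFU/mL. That figure is a judgement, so first run a short dilution series of the parent and adopt the lowest dose that still gives near-normal adulthood. Then rear 48 individual larvae per strain on a fixed ration in each of three experiments, with strains distributed across plates alongside parent and axenic wells. Record death, pupation and emergence daily to a fixed cutoff. Compare the proportion reaching adulthood and time to pupation with the parent, treating experiment as a block, and complement the hits.

Plate water samples during larval growth too, so that you can distinguish scarce bacteria from abundant but unhelpful ones. I cannot be sure the routine dose would hide your phenotypes, but I am fairly confident that the low inoculum makes the more informative screen.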